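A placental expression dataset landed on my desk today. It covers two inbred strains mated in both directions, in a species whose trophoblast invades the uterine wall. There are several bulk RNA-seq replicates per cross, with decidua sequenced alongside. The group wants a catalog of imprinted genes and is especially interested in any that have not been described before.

I should hold every new maternal hit out of the catalog until its bias has been shown directly in fetal cells. The maternal cells that survive dissection are those hugging the trophoblast, and they form only a sliver of my reference tissue. Their genes could look unexceptional in decidua, repeat in both crosses, and stay skewed after everything else balances.

I will still do the screen. For each autosomal gene, I will take one strain's share when maternally inherited minus its share when paternally inherited. From that I will subtract c × r, with r the decidua-to-placenta expression ratio and c the contamination fitted from biallelic genes. I want significant, replicated scores of at least 0.4 in magnitude, r no greater than 3, and no blood-enriched newcomers. New maternal hits must also reach 0.7 under my largest c.

Survivors earn only a follow-up. I will request in situ localization, then allele counts from genotyped trophoblast, since mere expression there proves nothing about alleles. Paternal hits are spared this concern, because maternal RNA cannot generate them.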